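Dear student,

A virologist might assume that waiting longer gives a cleaner count of integrated HIV reporters. But T cells expressing viral genes are probably outgrown, so late counts can conceal the effect of a drug that blocks integration and also silences the virus.

Yeast workers meet something similar when a CRISPR plasmid repeats its GAL1 promoter. The biggest colonies are often unedited, probably because recombination has rid them of expensive machinery. Either way, multiplication rewards the cells spared the expense.

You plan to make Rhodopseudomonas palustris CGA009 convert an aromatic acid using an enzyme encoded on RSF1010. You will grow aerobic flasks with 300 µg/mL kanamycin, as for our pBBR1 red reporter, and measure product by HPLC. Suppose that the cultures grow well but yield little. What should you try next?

Your cells also bear an expense while multiplying, so any that escape it could prevail. Plasmid-free bacteria would be your big colonies, healthy and unproductive, and you might abandon a good enzyme.

Swap the resistance marker and try gentamicin at 300 µg/mL, our default for this strain, before raising the kanamycin dose. Kanamycin suffices for the pBBR1 red reporter, but leaves its RSF1010 counterpart below one copy per chromosome, perhaps because it kills poorly. Your cargo is untested, so compare both versions by qPCR of the marker against chromosomal dxs. Also time wild-type arrest and allow ten days for survivors on drug-free plates. If poor maintenance is the trouble, copy number and yield should rise together.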